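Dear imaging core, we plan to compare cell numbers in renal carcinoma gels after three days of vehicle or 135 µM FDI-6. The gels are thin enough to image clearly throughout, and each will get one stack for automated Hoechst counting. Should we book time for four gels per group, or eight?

Signal fading with depth is the usual worry, but your thin gels dispose of that. Our concern is that detectability may differ between groups, since damaged objects can stop staining, and replication cannot average away such bias. Fungal spores beside airway cells, for instance, take up less wall dye, probably through arrested germination, and get mistaken for engulfed spores.

In your case, unstained cells would be mistaken for lost ones, and eight gels would just give a more precise wrong count. This FDI-6 dose can leave about half the cells lacking a Hoechst-visible nucleus. The effect is unexplained, and a dead-cell stain may not catch it.

Please book a pilot first, adding 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes. We will count bodies independently of Hoechst and report the shares with fragmented or undetectable nuclei. Choose your replicate number from the variation in those measurements.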